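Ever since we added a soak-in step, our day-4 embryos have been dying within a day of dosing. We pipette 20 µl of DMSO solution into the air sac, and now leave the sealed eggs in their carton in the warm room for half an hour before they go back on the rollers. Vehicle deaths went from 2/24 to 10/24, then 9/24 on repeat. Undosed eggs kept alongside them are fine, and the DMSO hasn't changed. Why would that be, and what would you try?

The soak-in step is very probably killing them, most likely by holding DMSO over the embryo. In a carton, blunt end up, a day-4 embryo floats directly beneath the air sac, so the drop sits on the thin membrane above it for half an hour. Laying the egg on its side moves the embryo away. Your healthy undosed eggs show that the wait and the room are harmless by themselves.

I would try these in order.

1. Drop the soak entirely, since even a few minutes upright may do harm. Seal each egg and lay it on its side within seconds, before dosing the next, and keep it horizontal on the rollers. The solution should still be absorbed, but if uptake worries you, measure the compound in a few embryos at each dose.
2. If you added the pause to stop leaks, use a smaller hole and a quick seal such as tape or hot glue, then lay the egg down immediately.
3. If losses persist, give the same dose in 5 to 10 µl, solubility permitting, or dilute the DMSO with saline if your compound stays dissolved.

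The explanation isn't proven, so for a direct check, split one delivery into vehicle eggs rolled immediately and vehicle eggs held upright for 30 minutes, about 24 each, and candle the next day. I'd expect the first group to return to around two deaths. If both do badly, check tip depth and pipette volume.

Keep results from the soak runs separate, because those embryos probably also had a different exposure to your test compound.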